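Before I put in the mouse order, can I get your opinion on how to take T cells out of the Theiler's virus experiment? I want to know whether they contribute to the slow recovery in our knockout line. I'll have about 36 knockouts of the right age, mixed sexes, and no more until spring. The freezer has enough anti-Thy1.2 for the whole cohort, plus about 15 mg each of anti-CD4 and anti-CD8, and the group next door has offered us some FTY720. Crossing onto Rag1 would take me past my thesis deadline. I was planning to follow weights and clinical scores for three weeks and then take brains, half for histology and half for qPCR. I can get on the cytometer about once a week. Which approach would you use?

I'd use anti-CD4 and anti-CD8 in four groups of nine knockouts, balanced by sex and litter: isotype, each antibody alone, and both. The subsets can cause damage and restrain each other, so losing one can be worse than losing both, and an unchanged combined group can't rule T cells out. That pattern varies between models and may not hold in yours, so check by comparing recovery and late viral RNA across all four groups. Nine per group will only reveal large effects, so if you just need the net effect of losing both, use 18 combined against 18 isotype.

Thy1 is also on neurons and some innate lymphocytes, which complicates a brain infection. FTY720 acts on glia and traps lymphocytes rather than removing them.

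Assuming GK1.5 and 2.43 or similar clones, I'd run it this way:

- Give 200 µg of each assigned antibody intraperitoneally on days -3 and -1, then 100 µg on days 6 and 13. That uses about 11 mg of each, leaving enough for a top-up. Match the total antibody dose with isotype.
- Bleed just before infection, then a rotating subset weekly before dosing. Stain for CD3, CD4 and CD8 with noncompeting clones, such as RM4-4 for CD4 and an anti-CD8 beta, and aim for over 95% depletion with the untargeted subset preserved.
- Include wild types with and without depletion if you can, since you need them to claim that the effect is specific to the knockout.
- Score blind, and choose one primary outcome, such as time to regain starting weight. Compare each depletion with isotype, correcting for three tests.
- Perfuse with PBS and divide each brain at the midline, so every mouse gives both histology and qPCR. Keep the sides consistent relative to the injection, take spinal cords too, and stain for CD3 to confirm tissue depletion.

The main risk is that T cells clear Theiler's virus, so depleted mice may get sicker even if T cells also slow recovery. Measure viral RNA, monitor daily and agree on humane endpoints beforehand. Faster recovery would implicate T cells, whereas worse disease with more virus would be inconclusive.

With no replacements until spring, start with two mice per group. If the depleted mice deteriorate, or if your knockouts only diverge after the first week, start depletion around day 7 to 10 instead. That preserves early viral control, although antibody removes cells already in the brain less efficiently.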